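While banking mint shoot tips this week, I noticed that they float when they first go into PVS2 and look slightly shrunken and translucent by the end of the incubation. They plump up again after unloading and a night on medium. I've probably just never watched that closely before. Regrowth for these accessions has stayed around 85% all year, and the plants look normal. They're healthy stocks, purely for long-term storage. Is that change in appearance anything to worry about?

No, that's normal. PVS2 is denser than fresh tissue, so the tips float at first, and it draws water out of the cells, which makes them shrink. The translucent look comes as the solution fills air spaces and soaks into the tissue. That dehydration is what lets them vitrify in nitrogen, and plumping up overnight is simply the water returning.

With 85% regrowth all year and normal plants, your protocol is working well. Just make sure floating tips are properly wetted and none are stranded on the side of the vessel, and carry on banking as you are.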